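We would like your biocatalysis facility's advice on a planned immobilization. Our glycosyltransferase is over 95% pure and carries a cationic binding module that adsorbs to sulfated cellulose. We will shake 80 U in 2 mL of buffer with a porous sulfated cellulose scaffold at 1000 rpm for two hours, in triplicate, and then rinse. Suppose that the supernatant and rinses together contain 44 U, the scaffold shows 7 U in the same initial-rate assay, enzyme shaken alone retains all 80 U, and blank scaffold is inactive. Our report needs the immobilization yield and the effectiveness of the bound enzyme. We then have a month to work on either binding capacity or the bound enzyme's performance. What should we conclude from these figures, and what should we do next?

The usual calculation treats the missing 36 U as bound, giving an immobilization yield of 45% and an effectiveness of 7/36, or 19%. That would point toward improving the bound enzyme, and slow diffusion through pores would be a plausible explanation. Both figures, however, assume that activity left the liquid only by adsorption.

Background activity is excluded by the blank scaffold, and ordinary instability by the enzyme shaken alone. Competition from contaminating proteins is unlikely at this purity. But the shaken control lacks more than binding sites. It also lacks a solid body moving through 2 mL at 1000 rpm, which may strike the walls, entrain air and continually renew interfaces where protein unfolds. The scaffold could also shed sulfated material that inhibits the dissolved enzyme. Neither control would reveal these losses, and triplicates would simply reproduce them.

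This risk is large enough to reverse the decision. If 45% of the protein is bound, it really does work at 19% effectiveness. If only 12% is bound and the other missing activity was lost in solution, the scaffold carries about 10 U worth of enzyme working at over 70%, and loading is the problem. Both cases fit every stated measurement.

The high purity makes them easy to separate, because total protein is essentially enzyme. Simple adsorption predicts that the supernatant and rinses contain 55% of the starting protein at unchanged specific activity. Inactivation in the liquid predicts more protein at lower specific activity. Any suspended aggregates must be included, since spinning them out would make them look bound.

For now, the report can state an activity recovery of about 9%, with 45% yield and 19% effectiveness labelled as apparent. The next step is a day spent measuring protein in the starting solution, supernatant and rinses, then recalculating both values. If about 55% remains, the month should go to the bound enzyme's performance. If most remains, it should go to getting more enzyme bound under gentler mixing. The present figures cannot safely make that choice.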